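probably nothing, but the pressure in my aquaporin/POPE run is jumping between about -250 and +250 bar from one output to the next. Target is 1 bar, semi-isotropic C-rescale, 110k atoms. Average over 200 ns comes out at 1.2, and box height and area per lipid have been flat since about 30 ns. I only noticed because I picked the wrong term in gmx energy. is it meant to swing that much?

Yes, it's meant to, and swings of 250 bar either way are normal for 110,000 atoms. Instantaneous pressure is a small difference between large kinetic and virial terms, and liquids are so incompressible that tiny changes in packing move it by hundreds of bar. The noise only shrinks with the square root of system size, so you'd need about a hundred times as many atoms to get down to 25 bar.

The barostat controls the average, and your 1.2 bar is effectively on target. You can compare that 0.2 bar difference with the Err.Est. column in gmx energy, while the RMSD column just reports the swings you noticed. With box height and area per lipid flat as well, there's no reason to change the coupling or rerun anything. Drop the first 30 ns or so as equilibration and carry on with your analysis.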